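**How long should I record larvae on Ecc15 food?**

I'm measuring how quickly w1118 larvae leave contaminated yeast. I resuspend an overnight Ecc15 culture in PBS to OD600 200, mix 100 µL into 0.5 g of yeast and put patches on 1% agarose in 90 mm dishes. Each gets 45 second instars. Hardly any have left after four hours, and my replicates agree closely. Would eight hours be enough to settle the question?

Change what is under the food before you extend the recording. Your dose is already high: 200 × 100 µL ÷ roughly 500 µL of yeast gives a nominal density of 40. On nutrient agar, expect departures to begin within minutes and most larvae to be gone by two and a half hours. On agarose, expect almost none to go.

The likely reason is that your cells are in stationary phase and have to become metabolically active again to repel larvae. Mixing them with yeast doesn't accomplish that. The cues haven't been identified, so the mechanism is an inference, but you can check the plate effect directly.

Pour Lennox LB agar, using 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. Put 100 µL of the same paste on LB and on agarose, let both sit for 30 minutes, then add larvae and score repeatedly in the dark. Also set up LB plates with clean yeast, heat-killed Ecc15 and harmless E. coli, matching bacterial densities. Larvae should remain on those three.

Your close replicates don't settle anything, since every dish could lack the cue.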